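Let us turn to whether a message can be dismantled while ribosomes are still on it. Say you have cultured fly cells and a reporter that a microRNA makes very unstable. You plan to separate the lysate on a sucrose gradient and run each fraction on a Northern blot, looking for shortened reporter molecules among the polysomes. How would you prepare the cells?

You will probably say that you'd freeze the ribosomes with emetine. Do only that, take a normal exposure, and you may overlook what you came for. In Drosophila S2 cells, the fragments are faint as long as transcription runs. Switch it off briefly before the emetine, and they become prominent. We think this is because the old transcripts keep decaying with no new ones to replace them.

So first add actinomycin D, at five micrograms per milliliter, for about one half-life. For an eight-minute message, ten minutes will do. That doesn't disturb the overall polysome profile in S2 cells, though in another line you should check. Then add emetine, at a hundred micrograms per milliliter, for ten more minutes. Harvest, spin and blot, expecting a dimmer full-length band.

Now probe the two ends of the coding region separately. A molecule that has lost its 5′ end lights up only with the 3′ probe. Do all of this with a mutated-site reporter too, which gives far fewer fragments.

How far can you trust the recipe? It works for one reporter in S2 cells. Don't assume it is optimal, or that it extends to endogenous or stable messages. And how much of the signal forms against frozen ribosomes is still an open question.

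To adapt it, set up four cultures: twenty minutes of actinomycin D or vehicle, each with emetine for the final ten minutes or only at quick, cold lysis. Make sure the polysomes survive, and compare fragment-to-full-length ratios on a single blot. Clear fragments with vehicle mean you can skip shutoff. Otherwise, keep it if the ratio reliably rises. Fragments that need the incubation are reported as emetine-dependent, whether the drug makes them or merely protects them. If nothing shows, try different timing or ligation.

On your first attempt, though, give one half-life of shutoff and then freeze the ribosomes.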